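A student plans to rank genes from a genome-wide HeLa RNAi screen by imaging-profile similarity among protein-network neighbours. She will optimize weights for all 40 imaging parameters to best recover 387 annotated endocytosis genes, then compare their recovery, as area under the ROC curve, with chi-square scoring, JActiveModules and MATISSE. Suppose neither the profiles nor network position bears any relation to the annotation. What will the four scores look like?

Chi-square scoring, JActiveModules and MATISSE will score near 0.5, while her method will score higher, perhaps 0.55 to 0.60 as a rough estimate, despite having found nothing real.

With 387 positives against a much larger background, an uninformative ranking has an area of 0.5 with a standard error of about 0.015. The three comparators should fall within a few hundredths of chance, since they were not fitted to the annotation.

Her method, however, is fitted to the very genes used to judge it. Trying a few values of one or two settings would buy little, but 40 adjustable weights can each exploit a chance association. Those gains accumulate roughly as the square root of the number of independent weights, giving up to about six standard errors, or 0.09. Correlated parameters or incomplete optimization would reduce this.

She should fit the weights on one subset of genes and score only held-out genes, using cross-validation. All four methods will then sit near 0.5. Repeating the whole optimization with shuffled labels would measure the inflation directly.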